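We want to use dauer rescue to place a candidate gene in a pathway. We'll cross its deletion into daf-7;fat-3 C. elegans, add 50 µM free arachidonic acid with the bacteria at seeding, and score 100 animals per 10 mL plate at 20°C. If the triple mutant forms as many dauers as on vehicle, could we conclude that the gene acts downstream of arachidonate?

Best answer: You'd be inferring resistance from an external treatment, and a target that is never reached looks resistant too. Bacteria in implanted catheter segments can outlast an effective antibiotic, probably because the clogged tube excludes it. If your lipid stalls at the worm's membranes, you'd similarly credit the deletion with a failure of delivery.

So no. Given this way, 50 µM free acid doesn't clearly rescue even the parent strain. Methyl arachidonate does, probably owing to better permeability.

Use that ester, at 5 µL of 100 mM ethanol stock per plate, and test parent and triple mutant together, each against solvent alone. Argue for a role downstream of arachidonate, or parallel to it, only if the parent responds, the triple mutant doesn't, and washed triple mutants contain the lipid or its products.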